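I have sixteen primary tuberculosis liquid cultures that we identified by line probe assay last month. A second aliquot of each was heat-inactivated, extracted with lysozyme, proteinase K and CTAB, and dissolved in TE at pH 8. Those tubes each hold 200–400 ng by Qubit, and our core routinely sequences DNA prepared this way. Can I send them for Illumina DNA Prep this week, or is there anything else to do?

Tagmentation needs double-stranded DNA, which is why alkaline lysis raises doubts. With diagnostic reagents, compatibility has to be tested individually: GenoLyse can work after precipitation and bead clean-up, while Xpert buffer fails despite good yields.

Your sequencing aliquots met neither reagent. They went through conventional CTAB extraction, which your core already handles successfully, so you need no compatibility pilot or additional precipitation. Send them this week, following the core's usual input requirements. Then review library concentration, fragment size, mapping and depth as you would for any batch.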